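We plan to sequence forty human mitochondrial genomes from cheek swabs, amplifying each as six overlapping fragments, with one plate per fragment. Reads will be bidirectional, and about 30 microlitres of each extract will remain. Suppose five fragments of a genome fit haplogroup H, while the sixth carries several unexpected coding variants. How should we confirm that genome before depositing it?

Each of your genomes is joined from parts that travel separately, beside matching parts from other sources. When such parts disagree, it is natural to trust the larger group. But several parts can be misassigned together, and retesting the dissenter establishes only where that one part came from.

Your sixth fragment is the likelier intruder, but it could also be the only one belonging to the donor. Its variants would then reproduce perfectly, and you would deposit someone else's H genome with a few apparently new mutations.

Reproducing the odd fragment therefore doesn't validate the genome. Test both sides from the original extract, since old PCR products preserve any swap. Re-amplify and sequence the whole sixth fragment, including its overlaps, and at least one other fragment at sites that distinguish the candidate lineages. Classify each independently. If the sixth changes to match a freshly confirmed H, replace it entirely. If it holds and the other changes, resequence the whole genome. Accept the variants as private only when both sides reproduce and fit one lineage.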